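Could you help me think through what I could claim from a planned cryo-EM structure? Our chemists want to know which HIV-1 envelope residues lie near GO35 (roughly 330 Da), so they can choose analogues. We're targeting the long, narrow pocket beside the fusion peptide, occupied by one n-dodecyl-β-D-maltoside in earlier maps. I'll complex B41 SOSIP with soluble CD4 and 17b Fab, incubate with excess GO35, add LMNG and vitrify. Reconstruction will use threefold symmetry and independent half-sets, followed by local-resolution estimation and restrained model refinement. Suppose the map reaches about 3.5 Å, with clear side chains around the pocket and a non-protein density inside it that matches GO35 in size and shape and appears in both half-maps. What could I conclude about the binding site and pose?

Your comparison with the earlier maps involves two changes, since you add GO35 and also replace the detergent. A pocket that accepts dodecyl maltoside might accept LMNG, and both half-maps would reproduce that density because they share the same sample. However, LMNG is about 1,000 Da, with two alkyl chains and two maltosides branching from a central carbon, so it is poorly suited to a narrow pocket that holds one single-chain detergent. To fool you, one tail would have to insert while the bulky remainder stayed invisible at the entrance. That should give a thin tube running towards solvent, rather than a bounded density with GO35's size and shape. With clear surrounding side chains and excess compound added first, I think this is unlikely. An LMNG-only map would strengthen the assignment, but your interpretation need not wait for it.

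Threefold averaging is another consideration, because it merges occupied and empty pockets. It could weaken or blur the ligand, but would hardly create a ligand-shaped feature away from the symmetry axis. It mainly prevents you from claiming that every trimer binds three molecules.

The more relevant limit is resolution. At 3.5 Å, a small elongated molecule may fit almost equally well when reversed or with a ring flipped, and refinement restraints will make each version look chemically reasonable. I would fit those alternatives and compare their density and contacts.

You could reasonably conclude that GO35 occupies the pocket beside the fusion peptide in CD4- and 17b-bound B41 SOSIP, and give the chemists the lining residues within roughly 4–5 Å. Present the pose as a best-supported model, with individual hydrogen bonds and ring orientations provisional. That is enough to guide analogues towards available space, and their activity, together with pocket mutations, can then test the orientation.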